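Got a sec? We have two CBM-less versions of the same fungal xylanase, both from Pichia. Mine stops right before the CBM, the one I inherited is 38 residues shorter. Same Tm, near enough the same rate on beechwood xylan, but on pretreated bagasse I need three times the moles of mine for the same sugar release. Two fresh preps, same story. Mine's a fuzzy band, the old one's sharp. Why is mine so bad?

My bet is the linker. Stopping right before the CBM means your extra 38 residues are probably the Ser/Thr-rich linker, which Pichia O-mannosylates unevenly, hence the fuzzy band. Left without its CBM, a glycosylated linker can make an enzyme worse on biomass than the bare core. The matching Tm and beechwood rate say your catalytic domain is fine, and two preps make a bad batch unlikely. Some linkers are neutral or even helpful, though, so run the checks below before blaming yours.

Why it would hurt on bagasse is less certain. Glycosylated linkers can bind cellulose and may stick to lignin, so yours may get held on surfaces with no xylan to cut. Alternatively, the bulky tail may keep it out of pores that the bare core can enter. Neither would show on soluble xylan.

To tell them apart, incubate equal moles of each with bagasse for an hour in the cold, spin, and assay the supernatants on beechwood, with enzyme-only and bagasse-only controls. Include a set preblocked with BSA at about 50 mg per g solids. If more of yours disappears and BSA prevents that, it's lignin. If BSA makes no difference, try the same pull-down on Avicel to check cellulose binding. If both stay equally free, and that holds at your hydrolysis temperature, access is the better explanation.

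Also align the two sequences to confirm that those 38 residues are the only difference, tags included, and look for an N-glycosylation site in the tail. If there is one, try Endo H under native conditions and retest on bagasse. It won't remove O-linked sugars, so a band that stays fuzzy fits O-mannosylation, which jack bean mannosidase can trim.

The practical fix is to use the inherited construct, or end yours at the same residue. Don't trim further, since clipping the core's last helix may cost stability. For the protein you already have, BSA or about 0.1% Tween 20 should narrow the gap if lignin is responsible. If you're measuring what the CBM contributes, keep both and run them beside full-length, because yours alone could make the CBM look three times as important as the bare core would. Compare the molar doses needed at several sugar yields. Lead with the ratio of bare core to full-length, which is the net benefit of CBM plus linker, and give the ratio of yours to bare core as the leftover linker's effect.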